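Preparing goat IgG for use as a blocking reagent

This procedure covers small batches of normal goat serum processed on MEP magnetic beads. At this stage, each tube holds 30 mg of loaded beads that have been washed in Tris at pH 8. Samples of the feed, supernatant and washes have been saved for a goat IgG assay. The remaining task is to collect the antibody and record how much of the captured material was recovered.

1. Add 1.5 mL of 0.5 M total acetate, pH 4. At this bead density, 50 mM buffer can leave most IgG attached, even when made more acidic.
2. Mix for ten minutes and separate magnetically. Do not cut the volume, because denser suspensions release less.
3. Divide eluted IgG by bound IgG (feed minus supernatant minus washes), and run a gel, because stronger buffer sacrifices purity.
4. On first use, test 0.05–1 M acetate and adopt the weakest that gives enough antibody. These conditions derive from rabbit antibody, and agreement between laboratories is uneven.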